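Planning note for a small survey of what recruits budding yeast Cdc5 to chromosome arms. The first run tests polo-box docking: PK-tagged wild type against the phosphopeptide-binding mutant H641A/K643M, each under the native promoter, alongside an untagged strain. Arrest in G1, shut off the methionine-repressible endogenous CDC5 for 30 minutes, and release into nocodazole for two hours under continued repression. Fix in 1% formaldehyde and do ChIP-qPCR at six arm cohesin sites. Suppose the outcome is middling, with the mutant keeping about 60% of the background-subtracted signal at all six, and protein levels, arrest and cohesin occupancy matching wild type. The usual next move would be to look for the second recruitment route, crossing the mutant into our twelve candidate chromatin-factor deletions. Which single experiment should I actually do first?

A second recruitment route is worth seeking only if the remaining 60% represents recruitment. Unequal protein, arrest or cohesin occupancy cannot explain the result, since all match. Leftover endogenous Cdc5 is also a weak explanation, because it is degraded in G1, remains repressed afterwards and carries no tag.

The remainder must also be independent of docking, and that depends on what the mutation removes. H641 and K643 contact the phosphate, but the polo-box also holds the neighbouring residues in a cleft that these substitutions leave in place. Some binding could therefore survive, although the structure cannot say whether it would yield a trace of signal or most of it.

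The amount comes only from measurements in cells, and those are few so far. The phosphate-contact mutant keeps roughly half or more of Cdc5's signal at cohesin sites, whereas alleles that disrupt the cleft lose nearly all of it. A 60% remainder is thus no reason to invoke another route.

The first experiment should be the same ChIP with PK-tagged W517F/V518A/L530A, beside wild type, H641A/K643M and the untagged strain. The existing shutoff accommodates this allele, which cannot support growth alone. Its protein level should be checked against wild type, since instability would also remove signal, and a few cohesin-poor arm loci should be included to show the nonspecific floor. A fall to that floor at the six sites would place recruitment in the polo-box. Only substantial specific signal surviving in the cleft mutant would justify the twelve crosses.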